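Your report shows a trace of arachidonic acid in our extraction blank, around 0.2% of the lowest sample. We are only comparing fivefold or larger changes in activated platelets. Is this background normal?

Yes, a trace of arachidonic acid in an extraction blank is normal, usually from slight carryover or handling background. At 0.2% of your lowest sample, it is 500-fold below anything you are measuring and has no meaningful effect on a fivefold change.

You can use the data as reported, without blank subtraction or repeat extraction. Just note the blank level in your methods or QC records.

Keep an extraction blank in each batch, and look again if it climbs toward 5% of your lowest sample, which is most likely if you later include resting platelets or use fewer cells. In that case, a solvent injection straight after a high sample will show whether it is carryover.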